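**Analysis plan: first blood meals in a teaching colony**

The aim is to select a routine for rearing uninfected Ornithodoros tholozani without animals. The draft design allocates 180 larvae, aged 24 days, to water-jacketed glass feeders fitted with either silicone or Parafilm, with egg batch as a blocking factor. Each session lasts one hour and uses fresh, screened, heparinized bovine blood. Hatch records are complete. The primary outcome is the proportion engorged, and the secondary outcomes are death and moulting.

Both arms require *O. tholozani* larvae to feed through a membrane, for which they appear too small, so both may fail. We will therefore add overnight immersion, with five larvae lying in 100 µL of blood per conical tube at 35°C. Larvae will then be washed three times in phosphate-buffered saline, dried and housed individually. Engorgement and mortality will use all exposed larvae as the denominator, while moulting will use engorged larvae. Because immersion's advantage and best duration remain unmeasured, a few timed tubes must yield nymphs before full allocation.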